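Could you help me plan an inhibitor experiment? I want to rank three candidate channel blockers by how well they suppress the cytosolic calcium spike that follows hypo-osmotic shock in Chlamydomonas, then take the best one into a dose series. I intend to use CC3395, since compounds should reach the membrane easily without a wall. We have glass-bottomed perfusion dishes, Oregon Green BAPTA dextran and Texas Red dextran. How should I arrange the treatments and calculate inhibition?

Change the strain first. Dye-loaded CC3395 on glass gives no detectable spikes after a near-water shock, so your blockers would have nothing to suppress. The same goes for cw15, however readily it responds to salt.

1. Grow walled CC125 or CC1021, load both dextrans and attach the cells to your dishes. Expect a third to a half not to respond even without a drug. A single quiet cell therefore tells you nothing about inhibition.

2. Establish the untreated response. Switch from buffer to deionized water with 50 µM CaCl₂ at 3 ml/min, and run buffer-to-buffer dishes alongside. Keep the shock strong, since withdrawing 50 mM sorbitol fails even in walled cells.

3. If your compounds are sensitive to pH or compete with calcium, hold both steady. Acclimate the cells for at least an hour in buffer plus 100 mM sucrose, then switch to sucrose-free 10% buffer, with both solutions at pH 7.4 and 300 µM Ca²⁺. Use one shock recipe throughout.

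4. Assign separate dishes to vehicle and to each blocker, keeping the treatment present before and during the shock. Repeat the whole set with independent cultures.

5. Image the cell body at 200-300 ms per frame. Divide green by red, smooth, and correct the baseline. Score any rise above 3% that persists beyond one frame. Nobody has shown that to be the best cutoff, but it does pick up these spikes, which average around 6%.

6. Require a signal-to-noise ratio of at least 10 in every treatment, so that a compound that spoils the fluorescence does not pass for a blocker.

7. For each culture, calculate percent inhibition as 100 × (1 − treated fraction spiking / vehicle fraction spiking).

Once the walled vehicle controls spike well above the buffer-only dishes, rank the compounds and take the strongest consistent inhibitor into your dose series.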